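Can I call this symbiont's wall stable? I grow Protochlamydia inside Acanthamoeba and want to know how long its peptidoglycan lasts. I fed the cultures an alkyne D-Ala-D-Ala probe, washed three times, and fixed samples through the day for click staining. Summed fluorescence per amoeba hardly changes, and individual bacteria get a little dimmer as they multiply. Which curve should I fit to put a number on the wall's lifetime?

Hold off on fitting, because two very different walls could give you those images. Label changes as dL/dt = I − kL, where I is incorporation and k is the turnover constant. Washing an amoeba may leave free or precursor-bound probe inside, so I need not be zero. A rapidly replaced wall then holds steady near I/k, with each bacterium dimming as the population grows. A growth correction cannot separate that from stability. You need to stop incorporation.

1. Find a fast, reversible inhibitor, and confirm that it prevents labeling when added with the probe. Try the MreB inhibitor MP265 at 125 µM, or the more toxic A22 at 75 µM. These doses come from Chlamydia trachomatis and may not transfer. Skip β-lactams, which allow incorporation, and D-cycloserine, which boosts it.
2. Pulse, wash, and divide the cultures among inhibitor, vehicle, and excess unlabeled D-Ala-D-Ala. Relabeling can continue despite the competitor, so that arm cannot replace the block.
3. Fix at 0, 5, 15, 30, 45 and 60 minutes, then hourly.
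4. In spare wells, remove the inhibitor after an hour and fix after 30 and 60 minutes in probe-free medium. Returning fluorescence reveals a reservoir and active bacteria. A stronger return with D-cycloserine supports this, although stored and recycled probe look alike.
5. Measure background-subtracted integrated fluorescence per amoeba. Fit the inhibitor series to L(t) = A·exp(−kt) + C, where A is the decaying signal and C is the floor. The half-life is ln(2)/k.
6. Rule out lysis and cell loss with a bacterial counterstain and a viability assay, then repeat with a second inhibitor.

Describe k as label loss during synthesis arrest, since the drug could affect degradation. Your organism has a sacculus and may really be slow. If label persists under a verified block, you can say so and keep your simpler protocol.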